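When two routes deliver one result, losing either can look harmless.

Deleting a protein motif may prevent both nuclear entry and association with a partner. Adding another import signal restores both, suggesting that the motif merely handles entry. Its role in association goes unseen, possibly because the added signal mimics it.

Likewise, nematodes can learn odours with one neuron type silenced, though silencing it along with others nearly abolishes learning. The others probably compensate, so a participating neuron appears unneeded.

**Exercise**

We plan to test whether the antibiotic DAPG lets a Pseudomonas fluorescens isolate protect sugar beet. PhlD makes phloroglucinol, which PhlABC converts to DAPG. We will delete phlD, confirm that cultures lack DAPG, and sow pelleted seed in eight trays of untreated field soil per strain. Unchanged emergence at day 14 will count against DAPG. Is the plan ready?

**Solution**

It pairs a single deletion with a readout blind to mechanism, so a replacement would pass unnoticed. PhlD matches the motif or neuron, and environmental phloroglucinol matches the added signal or compensating cells. DAPG could be falsely dismissed. Such feeding probably occurs in P. protegens, even in a regulatory mutant that makes none in culture, so suspect it here.

The plan needs another strain, because an early deletion leaves the later enzymes able to finish imported precursor. Delete phlA in frame in the same parent, and sow all three treatments. Measure each strain's DAPG on agar with and without phloroglucinol, trying 50 µg/mL after checking that it is not inhibitory. If feeding rescues the phlD mutant but not the phlA mutant, and only the latter protects less, infer probable external supply. Call DAPG probably dispensable only if neither deletion weakens protection.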